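What do we lose when we tidy away the start of an experiment? Vision researchers often cut the opening second from a pupil trace to remove the light reflex. Unfortunately, that second can also hold a brief constriction to a motion illusion, and what survives the cut looks like plain dilation.

Those studying zebrafish hair cells may wait until a day's damaging treatment is washed out before labelling new DNA. They can then find regeneration with no sign of extra division, probably because replication took place during treatment. Both wait for clean conditions, and the response doesn't wait with them.

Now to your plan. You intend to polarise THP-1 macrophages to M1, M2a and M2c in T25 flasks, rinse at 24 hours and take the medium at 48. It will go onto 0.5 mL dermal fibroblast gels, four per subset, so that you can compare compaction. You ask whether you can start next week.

Your rinse is the same sort of tidying. It rightly removes LPS and IFN-γ, but it also takes away the TNF-α, IL-1β and IL-18 that M1 cells release early and scarcely replace. I would expect similar gels across subsets, and you might report that polarisation makes no difference. Nor can you just restore the missing period, as one can with a pupil trace, because those agents alter compaction on their own.

Please revise before starting. Keep the 0–24 hour medium from three or more batches, centrifuge it and store it at −80°C. Measure the three burst cytokines, IL-8, MCP-1, TGF-β, IL-12 and your polarising cytokines. Make a recombinant cocktail for each subset at its mean early concentrations, minus the agents. With serum matched, give gels plain medium, early medium, agents preincubated without cells for 24 hours, cocktail, or cocktail plus agents. When cocktail plus agents behaves like early medium, you can use the cocktails alone to compare your subsets.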